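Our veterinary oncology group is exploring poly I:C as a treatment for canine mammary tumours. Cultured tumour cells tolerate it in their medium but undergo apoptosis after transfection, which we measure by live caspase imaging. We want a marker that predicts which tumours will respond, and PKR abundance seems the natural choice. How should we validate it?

Test TRIF together with PKR before choosing a marker. In HeLa cells, endosomal TRIF signalling barely kills until PKR depletes cFLIP, the brake on caspase 8. Tolerating external RNA therefore cannot exclude it, and transfection does not bypass endosomes.

Image transfected parental cells, each single knockout and the double knockout over hours 3–24. Separately, pretreat with 20 µM chloroquine for six hours, checking that stress granules persist. Protection by both TRIF loss and chloroquine would suggest that PKR abundance alone could mislead. Canine cells may differ, so check several tumours.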